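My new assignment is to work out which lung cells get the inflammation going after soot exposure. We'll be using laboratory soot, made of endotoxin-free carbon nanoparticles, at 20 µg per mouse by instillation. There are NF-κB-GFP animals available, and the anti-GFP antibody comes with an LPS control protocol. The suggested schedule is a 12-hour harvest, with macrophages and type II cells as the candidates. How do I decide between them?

Picking whichever turns green could leave me with neither. At this time point the stain can be blank after carbon, while wild-type lungs given the same dose recruit neutrophils and their type II cells induce Cxcl1 and Cxcl5. A beautiful LPS slide wouldn't entitle me to cross anyone off.

So I'll separate the candidates and read their transcripts. Type II cells will come from a dispase digest, cleared of leukocytes and fibroblasts and checked for pro-surfactant protein C. Macrophages will come from lavage, adhered for two hours and rinsed twice, so that I don't credit them with another cell's Tnf or Il1b.

Since order matters, I'll sample both at 3 and 6 hours as well as 12, each with water controls. Mice given 0.1 µg LPS will show that my macrophage preparation can register a response.

The qPCR panel is Cxcl1, Cxcl5, Tnf and Il1b. Each Ct minus the Actb and Hprt mean gives ΔCt, and fold change is 2 raised to (water ΔCt minus soot ΔCt), matched for population and time. I'll pursue whichever population rises earliest, green or not.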